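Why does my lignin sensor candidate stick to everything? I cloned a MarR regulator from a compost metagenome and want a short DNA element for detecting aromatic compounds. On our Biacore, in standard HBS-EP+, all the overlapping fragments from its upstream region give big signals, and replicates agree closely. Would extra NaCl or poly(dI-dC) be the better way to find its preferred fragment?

**Best answer:** Those signals come from bound mass, and in reductant-free HBS-EP+, even one cysteine per subunit may link dimers into heavy assemblies that obscure specificity. Check your sequence. If it contains cysteine, test oxidation before trying either additive. Pre-reduce the protein, add fresh 1 mM DTT to running and sample buffers, and change nothing else. If only a few fragments still bind, pursue those, and include DTT from the outset next time. How often this happens is unknown, so if nothing changes, investigate electrostatics, aggregation and surface binding.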